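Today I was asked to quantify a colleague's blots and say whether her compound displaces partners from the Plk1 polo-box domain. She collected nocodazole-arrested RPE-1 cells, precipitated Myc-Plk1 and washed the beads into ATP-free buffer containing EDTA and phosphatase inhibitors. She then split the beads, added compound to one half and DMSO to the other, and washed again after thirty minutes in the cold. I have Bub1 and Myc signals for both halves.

I should use Bub1 as planned, dividing its background-corrected signal by Myc and reporting displacement as 1 − (compound ratio / DMSO ratio).

Bub1 can mislead when cells receive the inhibitor, probably because Cdk1 activity falls and docking sites lose their phosphate. Then I would want phospho-PBIP1 and resistant bait. Here the compound met only washed complexes, with kinases and phosphatases idle, so that feedback cannot operate.

Reports of the cellular effect are inconsistent, so I will check for it with resistant bait if we ever treat cultures.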